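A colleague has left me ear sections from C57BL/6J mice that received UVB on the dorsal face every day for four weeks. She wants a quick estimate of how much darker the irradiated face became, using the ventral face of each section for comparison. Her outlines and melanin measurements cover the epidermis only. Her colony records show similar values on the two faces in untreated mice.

Before dividing one face by the other, I should think about whether the denominator could have moved. That becomes a problem with dermal melanin, which can sink below normal on the shaded side during repeated UVB while the dermal total stays about level. A dermal comparison would overstate the gain, and I would need each face and their sum against shams.

These outlines contain only epidermis, though. There, melanin is expected to rise on the irradiated face without a detectable shift on the shaded one. The compartment that loses pigment never enters her numbers, and her records show that the faces start out alike. The ventral epidermis is a reasonable reference for this estimate.

I'll do the paired analysis she asked for. I'll express melanin-positive area per millimeter of ear length, average the sections for each face within each mouse, and calculate dorsal over ventral. Then I'll summarize those ratios across mice with a confidence interval and send her the result, labeled as epidermal melanin relative to the shaded face.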